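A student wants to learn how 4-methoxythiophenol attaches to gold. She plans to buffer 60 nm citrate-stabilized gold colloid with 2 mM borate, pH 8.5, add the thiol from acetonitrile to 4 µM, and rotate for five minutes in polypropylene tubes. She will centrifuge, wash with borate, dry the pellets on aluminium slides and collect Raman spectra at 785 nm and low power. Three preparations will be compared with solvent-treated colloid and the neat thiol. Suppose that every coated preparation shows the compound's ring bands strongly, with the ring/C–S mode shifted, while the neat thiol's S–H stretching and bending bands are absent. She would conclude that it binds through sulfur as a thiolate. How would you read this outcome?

Missing S–H bands suggest that the sulfur has lost its hydrogen, so the question is whether this could have happened without bonding to gold. The thiol has a pKa of roughly 7, and at pH 8.5 most of it is already thiolate in solution. Free thiolate, however, should largely leave with the supernatant and wash. Any residue from a 4 µM solution would scatter weakly without surface enhancement, so strong ring bands point to molecules held at the metal.

Air could also oxidize the thiolate to a disulfide, which lacks S–H and might accompany the pellet because it is poorly soluble. Five minutes at this dilution allows little opportunity for that, and aromatic disulfides generally cleave on gold to give the same bound thiolate. A thick deposit is also unlikely: for a typical colloid of this size, monolayer capacity is roughly a few micromolar, comparable to the amount added.

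An intact thiol lying flat might show weak S–H bands because of its orientation. Yet that fits poorly with the alkaline conditions and with the loss of both stretch and bend alongside a shifted ring/C–S mode, as expected when bonding at sulfur changes. The methoxy oxygen is a much weaker ligand for gold. Low power at 785 nm makes laser damage unlikely, and the solvent-treated colloid accounts for bands from citrate, borate, acetonitrile and the slide.

The student's reading should stand as proposed. Retention through washing, strong ring signals, the shifted mode and the absent S–H bands together make it very likely that the compound binds through sulfur as a thiolate in these preparations. The risk that an unbound species explains the whole pattern is small.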